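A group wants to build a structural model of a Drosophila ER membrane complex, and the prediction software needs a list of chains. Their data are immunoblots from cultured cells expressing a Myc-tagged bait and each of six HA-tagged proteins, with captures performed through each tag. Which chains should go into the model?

Most would choose proteins recovered both ways. Yet recovery requires membership, an accessible tag and survival during capture, so failure cannot establish nonmembership. Native co-migration needs no capture and should therefore lead. Include chains that repeatedly co-migrate and specifically precipitate either way. Blot signal also contains antibody background, sometimes complex-sized, so compare untagged cells. Finally, co-migration requires surviving detergent, which can remove individual subunits. When bands are absent, reduce detergent stepwise before retagging, omitting or demoting chains. Evidence across systems is inconsistent, so test this logic on an undisputed member.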